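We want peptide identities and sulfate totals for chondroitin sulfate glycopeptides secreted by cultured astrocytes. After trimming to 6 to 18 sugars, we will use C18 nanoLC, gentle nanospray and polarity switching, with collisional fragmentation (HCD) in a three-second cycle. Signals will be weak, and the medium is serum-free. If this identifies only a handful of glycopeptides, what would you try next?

Serum proteins swamping the sample would be most people's first guess, but your medium has none.

Look instead at the time spent guarding against a loss that may happen mainly somewhere else. An easily shed group earns its reputation in experiments that break molecules on purpose. It can be much safer during soft ionization, probably because the ions stay cooler, and then a precaution at that stage costs signal and buys little.

Your switching gives part of every elution peak to negative scans, which sequence peptides poorly. Weak precursors will be missed, and you might decide that astrocytes secrete few proteoglycans.

Try positive mode alone. Sulfates are lost extensively in HCD, but apparently only to a limited extent in a gentle source, so the same run can provide both answers. Spray near 1.8 kV, survey m/z 600–2000 at 120,000 resolution, and fragment charges 2+ to 7+ at 30% and 40% energy. Identify the peptide from those spectra and take the sulfate total from its precursor mass. Since loss isn't zero, watch for species 79.9568 Da lighter that exactly track heavier ones, and soften the source if they are prominent.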